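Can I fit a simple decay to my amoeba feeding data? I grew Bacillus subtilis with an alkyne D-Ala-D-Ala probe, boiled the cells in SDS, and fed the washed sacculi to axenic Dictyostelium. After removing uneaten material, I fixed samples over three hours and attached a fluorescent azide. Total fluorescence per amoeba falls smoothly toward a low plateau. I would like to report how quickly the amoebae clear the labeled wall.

Yes, an ordinary decay fit suits this experiment.

Dipeptide chases inside host cells become misleading when live bacteria go on using probe left over after the wash. Their walls gain label while losing it, and the net curve understates turnover. In that setting you would block incorporation reversibly, measure the loss, and then lift the block to look for relabeling.

You fed SDS-boiled sacculi to an axenic culture. Those are empty walls, and there are no living bacteria present to reuse released label. The amoebae cannot synthesize peptidoglycan either. Your curve therefore contains only loss, and you need no inhibitor or recovery arm.

Subtract the signal of amoebae fed unlabeled sacculi and stained the same way. Fit the integrated fluorescence to L(t) = A·exp(−kt) + C, and give ln(2)/k as the half-life, with uncertainty from independent feedings. If the amoebae multiplied appreciably, first multiply each mean by their fold increase. Describe the result as label clearance, since both digestion and expulsion can contribute.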